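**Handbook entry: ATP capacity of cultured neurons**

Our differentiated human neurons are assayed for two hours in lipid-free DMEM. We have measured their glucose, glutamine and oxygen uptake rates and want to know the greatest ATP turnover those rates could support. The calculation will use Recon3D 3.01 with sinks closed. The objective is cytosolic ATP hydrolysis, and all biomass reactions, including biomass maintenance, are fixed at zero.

Recon3D 3.01 fails in lipid-free medium when it must make new phospholipid, because it cannot synthesise the generic acyl groups Rtotal, Rtotal2 and Rtotal3. Here biomass is fixed at zero and only ATP is required. Ordinary flux balance analysis is appropriate, with no lipid patch.

1. Close sinks and demands, leaving the ATP hydrolysis objective open. The default triglyceride sink could otherwise provide fuel that the neurons never received.
2. Close all uptake and maximise ATP hydrolysis. The answer should be zero, since anything higher means that the network creates energy from nothing.
3. Allow glucose, glutamine and oxygen uptake up to the measured rates, along with water and inorganic ions. This ties the estimate to the fuels you measured.
4. Keep the default secretion bounds so that lactate, carbon dioxide and nitrogen waste can leave.
5. Maximise ATP hydrolysis again. Report the value as an upper limit, because the solver chooses the most productive routes available and living neurons may not.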